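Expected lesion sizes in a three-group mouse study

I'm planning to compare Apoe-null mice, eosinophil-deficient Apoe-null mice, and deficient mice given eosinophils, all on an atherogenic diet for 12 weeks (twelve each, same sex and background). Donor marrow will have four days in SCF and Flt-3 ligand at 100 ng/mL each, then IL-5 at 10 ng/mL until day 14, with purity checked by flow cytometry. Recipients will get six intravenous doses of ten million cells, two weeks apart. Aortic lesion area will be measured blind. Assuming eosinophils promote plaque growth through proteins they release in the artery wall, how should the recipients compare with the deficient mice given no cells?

I first need the culture to supply the right cells. Four days in SCF and Flt-3 ligand followed by IL-5 is an established way to obtain granule-containing, responsive mouse eosinophils by day 14. Contaminating myeloid cells could affect plaques, but they would probably need to be a sizeable fraction of each dose, which flow cytometry would reveal.

My larger question is whether enough injected cells reach the artery and last long enough to act. Many will lodge in lung, liver and spleen, and eosinophils leave the blood within roughly a day, so fortnightly injections will give pulses of exposure. For that to erase the effect, though, delivery to lesions would have to be negligible across all six doses. A mouse normally has very roughly a few hundred thousand circulating eosinophils, so ten million is tens of times that pool. Cultured eosinophils can migrate into tissues and survive there for days, the recipients can still make IL-5, and inflamed arterial endothelium displays adhesion molecules such as VCAM-1 that these cells use.

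The proposed mechanism also doesn't require continuous residence. Cationic granule proteins stick to matrix, and the plaque growth they provoke can outlast the cells that released them. I therefore see limited homing and survival as reasons why rescue might be incomplete, but as unlikely to abolish it. Staining recipient aortas for eosinophil peroxidase or major basic protein would help confirm delivery, bearing in mind that intact cells may be scarce two weeks after a dose.

On the stated assumption, I expect the recipients to have larger lesions than the deficient mice given no cells, with areas shifted towards those of the ordinary Apoe-null mice. The untreated deficient group should have the smallest lesions, and the recipients should show partial to nearly complete restoration.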